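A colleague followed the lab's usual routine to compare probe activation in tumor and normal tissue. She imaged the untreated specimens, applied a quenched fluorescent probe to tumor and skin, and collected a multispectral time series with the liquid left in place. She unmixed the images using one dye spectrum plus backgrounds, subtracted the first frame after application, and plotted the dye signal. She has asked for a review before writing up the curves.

The light in these images comes from activated probe, tissue, the stage, and intact probe whose quencher lets some emission escape. That last source can have a shifted spectrum. With only one dye entry available, the fit labels most of it as activation, making normal tissue look more active. Her subtraction corrects this only while the intact glow stays constant. Pooling pushes the curves too high, and drainage or consumption pulls them too low.

The main revision is to measure intact probe on tissue and fit it separately. Provided her settings were identical throughout, the existing files should serve.

First, she should extract each specimen's autofluorescence and the bare stage from its untreated cube. Next, she should take the intact spectrum from skin immediately after application, checking it against probe in a tube. Tumor can activate probe within a minute and would contaminate this reference. The activated spectrum should come from tumor at maximal activation, typically near half an hour, so that it includes the tissue's binding and optical effects. Both probe spectra need their matching autofluorescence subtracted.

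She can then refit all cubes against that fixed library, allowing no negative weights:

Signal = a·Activated + u·Intact + b·Tissue + s·Stage.

The quantity to plot over time is the regional sum of a, less its pre-probe value, divided by treated area and by volume if doses differed.

Three checks should accompany it. The probe spectra, scaled to equal peaks, must differ more than repeated measurements do. Skin must register as intact probe while tumor's activated signal climbs. An inhibitor must reduce that climb, because solvent or concentration can also move a spectrum. Any washed specimens belong in a separate analysis.

The shift is not established across probes and instruments, and the gain over her approach is unknown, so she should compare fits with and without the intact term. If the spectra are inseparable or their weights alternate erratically, her original analysis is the one to keep, with an inhibitor control added.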